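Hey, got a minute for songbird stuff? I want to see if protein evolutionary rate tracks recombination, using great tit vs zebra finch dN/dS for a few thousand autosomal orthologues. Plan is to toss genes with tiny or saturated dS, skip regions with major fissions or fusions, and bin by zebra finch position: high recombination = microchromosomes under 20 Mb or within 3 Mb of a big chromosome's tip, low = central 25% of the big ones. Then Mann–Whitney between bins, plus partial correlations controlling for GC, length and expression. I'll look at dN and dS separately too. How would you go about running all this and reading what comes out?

If this analysis gave a wrong answer despite clean controls, the first suspect would be the bins, since no covariate checks that position represents recombination. Some genes will certainly be misplaced, particularly by inversions. However, microchromosomes need a crossover within a very short length, and large zebra finch chromosomes recombine far more at their ends than in their centres. The contrast is severalfold or greater, and songbird karyotypes are well conserved. Erasing it would require wholesale misclassification. The likely amount would weaken a real difference rather than create one.

A second route is the denominator. High-recombination regions often have higher dS, which could lower the ratio without stronger selection. The planned separate analysis of dN and dS would expose that. GC-biased gene conversion is harder to see, because present GC content captures it imperfectly. It can affect the size and interpretation of the difference, but it often promotes harmful amino acid changes where recombination is high, working against the expected pattern. Pooled A↔T and G↔C substitutions provide a useful check.

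The plan is sound for asking whether rate tracks recombination. Build filtered codon alignments, estimate pairwise rates in codeml with F3x4 codon frequencies, and record how many genes the dS filters remove from each bin. Report medians and their difference alongside Mann–Whitney, with intervals from resampling genomic blocks, then run the partial rank correlations. Compare microchromosomes and tips separately with the centres, since agreement argues against a peculiarity of small chromosomes, and confirm that shifting the cutoffs changes little.

The likeliest result is modestly lower dN/dS in the high-recombination bin. If it survives adjustment and dN is also lower, it is consistent with more efficient purifying selection. If only dS differs, the evidence for selection is weaker, and higher dN/dS in the centres should not be read as more adaptation.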